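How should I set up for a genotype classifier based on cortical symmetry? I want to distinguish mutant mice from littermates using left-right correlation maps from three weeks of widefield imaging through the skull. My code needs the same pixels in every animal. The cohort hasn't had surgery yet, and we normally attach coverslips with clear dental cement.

Your features come from light passing through that cement, which can trap permanent blind spots as it sets. Each spot removes a left-right pair from your whole cohort's shared map.

Switch to NOA61 optical adhesive. Add a central drop, seat the coverslip, fill the edges and remove all bubbles while it is still liquid. Then UV-cure with the eyes covered. Skip EDTA, which doesn't measurably help, and urea/detergent, whose clearing seldom lasts. Success differs among labs, so track obscured area weekly in a few mice before committing.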